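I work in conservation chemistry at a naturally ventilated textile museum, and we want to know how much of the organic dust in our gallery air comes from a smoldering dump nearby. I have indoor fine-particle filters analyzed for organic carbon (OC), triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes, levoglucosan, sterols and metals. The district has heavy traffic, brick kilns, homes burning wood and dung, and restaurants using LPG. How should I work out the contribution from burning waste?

Use a chemical mass balance, and above all keep the restaurants' fuel in it. Gas looks dispensable because it yields little OC and has no tracer of its own. However, its particles can be so PAH-rich that another source needs far more carbon to deliver the same PAHs. Leaving it out can add something like a third to two thirds to the waste estimate, even with triphenylbenzene fitted.

1. Assemble profiles for waste, local biomass, vehicles, coal and LPG. Natural gas can stand in for LPG.
2. Solve C_i = Σ_j F_ij S_j with uncertainty weighting, where C is the marker concentration, F its ratio to OC in the source, and S the source's OC. Include triphenylbenzene, PAHs and both odd and even alkanes among the markers.
3. Assess minor sources by F_ij S_j/C_i, discarding one only if it accounts for little of every marker. Read the modified pseudo-inverse normalized matrix to learn what drives waste, watching benzo[ghi]perylene and the C30 and C32 alkanes.
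4. Test for collinearity. If kilns cannot be separated from biomass and you exclude them, say that their OC may be unassigned or counted elsewhere.
5. Repeat the fit with gas alone removed, and compare every source. R² and χ² may scarcely differ, so also weigh local fuel use and marker residuals. Predicting too much triphenylbenzene suggests waste has absorbed something else. Accounting for more OC does not make a run better.
6. Exchange waste and biomass profiles singly. A smoldering profile can nearly double waste OC, and biomass can move severalfold or more. Match profiles to local burning, with stigmastanol as evidence of dung.
7. Plot logged triphenylbenzene against logged fine-particle antimony as a qualitative check, expecting only moderate correlation.

Report the gas-inclusive estimate with the range from your reruns. These rough magnitudes rest on sparse outdoor evidence without known true contributions, so let your own reruns establish the sensitivity indoors.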